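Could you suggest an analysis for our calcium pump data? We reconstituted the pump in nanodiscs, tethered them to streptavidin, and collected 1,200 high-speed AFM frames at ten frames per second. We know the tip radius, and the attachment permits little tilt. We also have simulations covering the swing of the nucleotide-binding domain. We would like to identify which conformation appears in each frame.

A quick template fit could report conformations your pump never adopted. Movement between scan lines distorts its outline, and whole-image matching follows those edges despite your known tip and limited tilt.

Render your snapshots line by line, applying fresh Gaussian pose jitter each time, generously enough to cover your roughest frames. Train a network to predict the state and the undistorted image. Classify your frames, and only afterward orient the assigned state's central structure against the denoised image. Real-data validation remains sparse, so test on held-out trajectories and compare populations with independent evidence.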